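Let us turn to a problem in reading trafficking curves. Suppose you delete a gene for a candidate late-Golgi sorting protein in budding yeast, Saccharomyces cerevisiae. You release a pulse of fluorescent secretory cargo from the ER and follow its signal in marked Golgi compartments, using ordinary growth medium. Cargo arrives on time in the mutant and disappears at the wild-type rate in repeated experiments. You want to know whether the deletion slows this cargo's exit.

In a mammalian cell, I would hesitate over that result. When AP-1 or BIG1/2 is lost there, tubules drawn out along microtubules can continue emptying the Golgi, apparently without sorting their contents. The decay can then look much healthier than the machinery really is. That is why we would repeat the measurement in nocodazole and look at what the carriers contain.

But notice the organism. Budding yeast moves its secretory vesicles along actin cables using myosin, and its secretion does not depend on microtubules. Its Golgi consists of dispersed cisternae, with no ribbon being drained along microtubule tracks. The cause of our worry is absent, and adding nocodazole would not uncover that bypass.

So proceed in the ordinary way. Correct for background and bleaching, fit the falling part of each curve, and compare mutant and wild-type time constants across independent cultures. If the ratio is near one with a narrow confidence interval, report that the deletion does not detectably slow this cargo's exit. That answers the question you asked.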